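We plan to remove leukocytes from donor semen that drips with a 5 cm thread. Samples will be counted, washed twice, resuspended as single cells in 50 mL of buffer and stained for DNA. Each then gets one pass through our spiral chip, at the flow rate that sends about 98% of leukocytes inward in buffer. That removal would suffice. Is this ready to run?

With a thread that long, I would first ask whether the fluid entering the chip matches the one used to tune it. Sorting by flow depends on what surrounds the particles, and sticky material can change their paths even when heavily diluted.

In unwashed viscous semen, even at 50-fold dilution, most leukocyte-sized beads leave with the normally focused sperm on the first pass. Residual gel probably displaces them from the inner wall, and one or two passes go to conditioning the fluid before later ones purify it.

That requires the seminal material to reach the channel, however. Your washes remove it, leaving single cells in buffer, so the original thread length no longer describes what you are loading. Your calibration applies, and you need no conditioning passes. Run the single pass at your established flow rate and collect the outer output.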